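A yeast biologist who sees cargo arriving in peroxisomes naturally assumes that transport into these organelles is sound. Yet the carrier Pex7 is present in such surplus that deliveries can continue despite a faulty pathway. Reducing the carrier about tenfold can uncover the fault while normal cells still cope.

A membrane biochemist may be similarly reassured when a protein withstands cold detergent, a sign of association with lipid rafts. But a weak association is enough for that. An intermediate temperature is needed to tell weak from normal.

Both tests ask so little that a damaged system gets full marks.

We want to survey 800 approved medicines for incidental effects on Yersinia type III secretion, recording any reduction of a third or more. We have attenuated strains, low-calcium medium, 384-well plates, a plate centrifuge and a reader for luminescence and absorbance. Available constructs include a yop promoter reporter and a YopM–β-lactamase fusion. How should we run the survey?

| Case | Undemanding test | What escapes notice |
|---|---|---|
| Yeast | Import with surplus carrier | Impaired transport |
| Rafts | Cold extraction | Weakened association |
| Survey | Continued yop expression | Reduced secretion |

Choosing the convenient promoter reporter would risk listing active medicines as inert. It relies on feedback that appears to require roughly 70% inhibition, so losses of 30–50% can produce no signal for even a permissive cutoff to catch.

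The first two tests can be made more demanding, but this one should be replaced by a secretion measurement for every medicine. Pregrow the fusion strain in low calcium at 26 °C, then treat 25 µl cultures at about 50 µM for two hours at 37 °C. Spin, add 10 µl of supernatant to 10 µl of 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes. Rule out antibacterial activity and β-lactamase inhibition, then confirm on gels.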